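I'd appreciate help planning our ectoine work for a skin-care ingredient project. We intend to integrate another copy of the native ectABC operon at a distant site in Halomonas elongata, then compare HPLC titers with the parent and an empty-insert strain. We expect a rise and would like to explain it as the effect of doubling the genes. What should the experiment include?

Include a strain carrying only the relocated operon, since your insertion changes genomic context along with copy number. In Streptomyces, relocation can reproduce the whole benefit of an added cluster. That outcome varies from lab to lab, so check it in Halomonas.

Remove everything your insert carries from its native locus, confirm that ectoine disappears, and integrate the same construct. After verifying site and copy number, culture several independent clones alongside your other strains.

Relocated minus empty-insert titer gives the relocated construct's contribution. Two-copy minus relocated titer gives the native copy's contribution. Base your dosage claim on that second difference.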